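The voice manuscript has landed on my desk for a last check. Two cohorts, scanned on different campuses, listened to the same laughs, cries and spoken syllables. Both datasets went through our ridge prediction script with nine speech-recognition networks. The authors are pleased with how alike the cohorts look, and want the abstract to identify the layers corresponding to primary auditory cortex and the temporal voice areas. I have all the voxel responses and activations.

Both cohorts went through the same ridge script. The listeners and scanner changed, but the definition of a good match never did, so even perfect replication would leave that choice unexamined. Ridge can give almost no weight to features the cortex doesn't carry. Representational similarity analysis (RSA) leaves them in and may rank the layers differently.

I'll run RSA on each cohort, building dissimilarities between clips as one minus Pearson correlation and matching layers to regions by Spearman correlation. Then I'll put all the winning layers on a zero-to-one depth scale.

Having two campuses is useful here. Correlating their depths across network-region pairs gives me a reliability for ridge and another for RSA. Against those I can judge the correlation between ridge and RSA. If it falls far short of two high reliabilities, a third cohort is unlikely to settle anything.

I'll ask the authors to show both analyses side by side. Layer numbers belong in the abstract only where they coincide. Otherwise we can say that voice areas map deeper than primary cortex, provided each analysis supports it.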